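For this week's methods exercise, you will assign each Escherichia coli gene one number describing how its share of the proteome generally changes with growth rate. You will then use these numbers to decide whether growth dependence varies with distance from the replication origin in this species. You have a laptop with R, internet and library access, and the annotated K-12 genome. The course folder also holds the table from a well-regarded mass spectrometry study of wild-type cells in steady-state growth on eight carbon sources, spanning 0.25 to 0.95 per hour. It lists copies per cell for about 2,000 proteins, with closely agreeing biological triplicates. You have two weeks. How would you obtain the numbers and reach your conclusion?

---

The tempting route is to convert the table to proteome shares, fit a slope against growth rate for each protein, and plot those slopes against distance from the origin. But the number is supposed to describe how a gene generally behaves, and all eight conditions change growth in the same way, through the carbon source. Would a protein keep its slope if growth were slowed by something else?

Suppose it wouldn't. I know from E. coli physiology that poor carbon sources raise cyclic AMP signalling and induce catabolic proteins, whereas nitrogen limitation tends to repress them. Ribosomal share falls when poor nutrients slow growth, but rises when translation inhibitors do. Large groups of genes could therefore reverse sign. Tight triplicates cannot answer this, because they only show that each condition is reproducible.

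Might those responses average out along the chromosome? Gene dosage does favour the origin at faster growth, but across this range I would expect only about a one-and-a-half-fold shift relative to the terminus. Regulation can be much larger, and many translation genes cluster in the origin's half. A positional trend could thus reflect carbon regulation. I am fairly sure this table alone cannot supply general numbers, and two weeks with internet access is enough to do better.

I would spend the first few days collecting published proteomes with measured growth rates, looking for nitrogen limitation, chemostats, rich media and translation inhibition, ideally from different laboratories. I would express everything as mass fractions over a common protein set, multiplying copies by molecular weight where needed, and fit log share against growth rate within each series. Each gene's number would be its average slope, weighting each kind of limitation equally, with the disagreement reported alongside and unmeasured genes left missing.

Then I would regress those numbers on the shortest distance around the chromosome from the origin, judging significance by rotating gene positions so that neighbours stay together. I would claim a trend for the species only if it recurs across different ways of changing growth, and otherwise call it condition-specific.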